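Co-transfection is meant to make cultured cells express several plasmids together. With three or more, however, many cells that express one fail to express the rest, for unknown reasons. Counting them all as complete understates what a fully expressing cell produces.

Tracer injections are meant to label all mouse cortical neurons projecting to lower brain regions. Small injections miss the earliest born, which then get assigned to the wrong class. The two methods share no known mechanism, but both are credited with coverage that they lack.

**Exercise.**

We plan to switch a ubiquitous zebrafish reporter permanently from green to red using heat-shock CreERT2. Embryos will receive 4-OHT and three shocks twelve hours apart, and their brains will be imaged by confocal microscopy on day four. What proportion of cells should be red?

**Solution.** Treating a whole animal needn't convert all its cells, and those missed lower the count. Unswitched cells correspond to the incomplete transfectants and untraced neurons, so suspect a mosaic, whose green cells might be misread as resistant lineages.

In a Cre-gated barcode recorder, three spaced shocks seem little better than one, probably because each supplies CreERT2 briefly. Many pulses raise editing from about 20% to 80% without evident extra deaths, though deletions lengthen. Those figures needn't transfer to colour switching, so test siblings. Give 35 minutes at 37°C at eight hours, then 10 µM 4-OHT. From 24 hours, cycle embryos singly in PCR tubes of drug 16 times, for 25 minutes at 37°C and 45 at 28.5°C. Count red cells under both schedules.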